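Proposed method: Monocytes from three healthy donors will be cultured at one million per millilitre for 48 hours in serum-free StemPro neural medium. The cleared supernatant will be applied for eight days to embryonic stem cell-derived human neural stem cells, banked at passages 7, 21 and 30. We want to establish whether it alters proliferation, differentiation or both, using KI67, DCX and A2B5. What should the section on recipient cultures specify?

Reviewer's comments: One culture is being asked to report on two separate processes. Its sensitivity to each can vary independently with its medium and time in culture, so it may pass as a working assay while answering only half the question. In this design, KI67 could respond while DCX and A2B5 are unable to, turning a true answer of "both" into "proliferation only".

Which conditions do this has to be learned by experience, as the mechanism is unknown. Neurobasal/B27 can mask the differentiation response to monocyte supernatant, and passages 20–30 can lose its glial component, with proliferation falling all the same. Support comes from a single line, so the section should include its own check:

1. Use the passage 7 bank, and plate every experiment below passage 10.
2. Assay in KnockOut DMEM/F-12 with 2% B27, and compare a second base using the same supernatant.
3. Apply 5%, 12.5% and 25% supernatant, pairing each with cell-free StemPro medium incubated for the same 48 hours.
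4. Include a known differentiation inducer in each base.
5. Model each marker against conditioning, base, dose and their interactions, allowing for experiment and donor.
6. Conclude "proliferation only" solely if the lineage markers remain unchanged across bases where the inducer succeeds.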